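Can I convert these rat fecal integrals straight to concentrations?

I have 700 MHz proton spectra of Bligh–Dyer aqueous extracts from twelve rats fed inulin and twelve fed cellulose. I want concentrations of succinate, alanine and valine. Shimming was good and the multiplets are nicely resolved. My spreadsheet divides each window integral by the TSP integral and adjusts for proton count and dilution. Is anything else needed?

Check for broad background at 1–5 ppm, and remove any you find before using that spreadsheet. Look for baselines spreading apart in a magnified, equally scaled overlay. Resolved multiplets can sit on a hump that your windows count as metabolite. If it supplies a fifth of an integral, your answer is 25% too high.

Ultrafiltration is the preferred remedy. Wash the glycerol out of 3 kDa filters with ten rinses, then centrifuge fecal water through them for 30 minutes at 14,000 × g and 4 °C.

To keep your existing spectra, filter just some matched aliquots per diet. Set n = W/(Hz per point), and transform each phased, unfiltered spectrum using z(i) = y(i) − min[y(i−n), …, y(i+n)]. Zero it by subtracting the average of the signal-free first sixteenth of z. Begin at W = 175 Hz, adjust until the baselines resemble the filtrates, and use that width for every rat. Leave out the area around water when reintegrating.

An inulin effect should survive small changes in W and appear in the filtrates. Support for this correction is mostly visual, so verify your three metabolites by standard addition.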